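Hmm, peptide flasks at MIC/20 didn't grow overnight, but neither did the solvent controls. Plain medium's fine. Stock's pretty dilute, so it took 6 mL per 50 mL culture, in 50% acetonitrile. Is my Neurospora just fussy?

Your Neurospora is fine, and the acetonitrile is almost certainly the culprit. Adding 6 mL of a 50% stock gives 5 to 6% in the culture, which is plenty to stop growth. The solvent controls failing while plain medium grows points the same way, so this run tells you nothing about the peptide yet.

1. Remove the solvent by freeze-drying or in a vacuum concentrator. Try one aliquot first, in a low-binding tube. For freeze-drying, dilute to about 20% acetonitrile or less so that it stays frozen.
2. Redissolve in sterile water at 100 times the working concentration or more, so you add at most 0.5 mL per flask. If it won't dissolve, try 0.01 to 0.1% acetic acid for a basic peptide, or DMSO for a hydrophobic one, keeping final DMSO at or below 0.5%.
3. Recheck the concentration and MIC, since drying can lose material.
4. Put a peptide-free solvent blank through the same steps and use it as your control. If the stock came from HPLC, include the TFA, as residual acid can also inhibit growth. Check the medium's pH after adding it.
5. Before committing more peptide, run small overnight cultures with plain medium, the processed blank and the new stock. Growth in the blank confirms the fix. If it still fails, dry again from dilute HCl to remove TFA, or exchange the peptide into water on a suitable desalting column. If the blank grows but the peptide cultures don't, titrate to well below MIC/100 in your final flasks, since some antifungal proteins added at inoculation are far more potent in shaken culture than in plates.

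If you can't dry it, use a centrifugal filter with a cutoff well below the peptide's mass, diluting the acetonitrile first to suit the membrane. Any remaining acetonitrile should ideally be below 0.5% in the culture.

Do check the dilution arithmetic as well. If MIC/20 takes 6 mL per 50 mL, your undiluted stock is only about half the MIC, so it couldn't have produced that MIC. Either a different stock was used or there's a calculation error, and if it was this one, the MIC may reflect solvent toxicity.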